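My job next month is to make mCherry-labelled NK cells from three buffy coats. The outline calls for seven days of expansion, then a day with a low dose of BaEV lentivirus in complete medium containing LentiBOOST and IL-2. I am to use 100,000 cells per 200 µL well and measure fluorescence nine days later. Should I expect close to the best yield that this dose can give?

The additive makes the step look optimised, but nobody has chosen the physical conditions in which particles will meet cells. Settings accepted by default can sit far from their best values, however good the ingredients are.

Mine is a watery mixture, around 0.8 centipoise (cP). For this envelope, with its abundant NK receptors, the peak happens to lie near 3 cP, possibly through longer receptor contact. So I should expect to fall well short.

Methylcellulose at that viscosity gives roughly five to eight times the transduction of plain medium, without detectable toxicity. LentiBOOST does less and adds nothing alongside it, so I will leave it out. I will calibrate a 3% stock by dilution at 37°C, make each well 3 cP with cell and vector volumes included, avoid going thicker, and wash at 24 hours.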